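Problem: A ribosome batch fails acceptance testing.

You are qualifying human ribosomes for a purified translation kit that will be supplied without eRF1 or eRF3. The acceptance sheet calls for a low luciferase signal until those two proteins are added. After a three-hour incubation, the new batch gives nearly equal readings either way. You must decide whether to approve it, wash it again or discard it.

The usual first move is to rewash the ribosomes, but brightness does not establish contamination. Ribosomes lacking release factors can apparently continue through the stop and produce active, oversized luciferase.

Hold the batch and blot an N-terminally tagged reporter made under both conditions, digesting a portion with RNase A. Larger bands that resist digestion and appear only without the factors show that termination depends on adding them. Judge purity by blotting the ribosomes for both factors against standards reaching one fiftieth of the working dose. Experience varies among labs, so validate this criterion on a trusted batch.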